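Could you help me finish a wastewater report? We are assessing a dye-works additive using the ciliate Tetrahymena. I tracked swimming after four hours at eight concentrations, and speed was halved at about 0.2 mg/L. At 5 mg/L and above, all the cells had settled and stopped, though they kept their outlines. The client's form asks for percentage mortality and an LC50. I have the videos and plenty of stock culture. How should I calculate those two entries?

Repeat the exposure and finish it with a viability test that does not depend on swimming. A ciliate can lose its ciliary beat and remain alive, so even a well of entirely settled cells has unknown mortality. Your 0.2 mg/L is an IC50 for motility inhibition and cannot be converted into an LC50.

1. Include untreated and heat-killed controls, and count the starting cells so that you can detect losses through lysis.
2. Record swimming at four hours, then gently wash those same cells.
3. Stain with fluorescein diacetate and propidium iodide. Establish the conditions for Tetrahymena first, checking that live controls are green, killed controls have red nuclei, and the additive does not itself fluoresce.
4. Calculate viability as 100 × green-only cells / cells examined. Report ambiguous and lost cells separately.
5. Fit an LC50 only if confirmed deaths span 50%.

Until then, put "not determined" in both boxes and attach the swimming results. Green cells will not necessarily recover, so follow a washed sample in fresh medium if the client needs to know that.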